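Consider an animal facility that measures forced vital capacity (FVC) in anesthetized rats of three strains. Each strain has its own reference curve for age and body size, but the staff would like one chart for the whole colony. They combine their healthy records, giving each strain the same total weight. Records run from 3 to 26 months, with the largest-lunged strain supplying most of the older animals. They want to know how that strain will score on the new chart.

Begin by calculating each strain's share of every age band, separately by sex: multiply its weight by its count, then divide by the sum of those products across strains. Equal total weights do not ensure equal shares at each age. When large-lunged animals gain share in old age, the fit can absorb their growing presence as slower decline.

It is therefore unsafe to assume that this strain will always score higher. A refitted curve can even leave the range of the original curves. Human spirometry offers a parallel: at average height, GLI 2023 FVC exceeds the highest GLI 2012 prediction, the European one, beyond about 78 years in women and 91 in men. Weighting is the suspected cause, although refitting has not confirmed it.

For the rats, evaluate old and new curves across the colony's ages and sizes, and mark any crossings. Multiply each old percent predicted by old prediction / new prediction. Scores fall wherever the new curve is higher. Finally, repeat the scoring with a simple average of the three strain curves, which holds the mix fixed, and report both if conclusions differ. Treat sparsely sampled ages cautiously.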